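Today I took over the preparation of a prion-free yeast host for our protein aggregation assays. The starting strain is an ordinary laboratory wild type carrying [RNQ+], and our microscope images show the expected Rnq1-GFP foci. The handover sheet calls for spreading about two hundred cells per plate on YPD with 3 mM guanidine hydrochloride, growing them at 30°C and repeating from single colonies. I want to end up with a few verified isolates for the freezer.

Sparse plating on guanidine would worry me at around 22°C, because there the standard concentration can stall wild-type yeast, and diluted cells are especially vulnerable. The sheet specifies 30°C, however. At that temperature I expect nearly normal colonies on 3 mM, so I can use the recipe without titrating it.

I will spread the cells on drug plates and on plain YPD, grow both for two or three days, and carry several separate colonies through two further rounds. Those divisions dilute away the prion seeds while Hsp104 is inhibited.

Afterwards, I will recover single colonies without guanidine and examine Rnq1-GFP under the same expression conditions as in our starting images, reintroducing the reporter if necessary. Cured isolates should show diffuse fluorescence, while the untreated lineage should retain its foci. I will confirm that the candidates grow on glycerol so that I do not store petites, then freeze three independent isolates. Nothing on the handover sheet needs changing.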